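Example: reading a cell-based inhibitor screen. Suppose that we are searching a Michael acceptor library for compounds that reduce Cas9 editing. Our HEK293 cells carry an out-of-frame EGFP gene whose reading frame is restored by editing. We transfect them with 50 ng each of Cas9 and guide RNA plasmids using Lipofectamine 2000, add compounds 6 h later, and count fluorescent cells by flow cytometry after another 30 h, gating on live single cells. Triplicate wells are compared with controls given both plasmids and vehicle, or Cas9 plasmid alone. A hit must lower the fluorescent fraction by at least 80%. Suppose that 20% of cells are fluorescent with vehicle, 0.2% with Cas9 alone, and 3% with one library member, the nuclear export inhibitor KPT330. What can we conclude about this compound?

Let's start with what the cytometer counts. A cell turns green only if it takes up the plasmids, makes Cas9 and guide, cuts and repairs the reporter, and then makes enough EGFP to cross our gate. Subtracting background, we go from 19.8% to 2.8%, a fall of about 86%.

Could we see that with editing untouched? The compound would have to hide six of every seven edited cells. EGFP-positive cells usually sit well above background, so this would take severe dimming, roughly tenfold or more, in cells that still pass the live gate. KPT330 is not an obvious quencher, and its target, XPO1, does not carry most mRNA, which leaves through NXF1. Some dimming is possible, but it is unlikely to explain the whole drop. If it did, we would expect the remaining positives to crowd against the gate.

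Does less editing mean that Cas9 itself is inhibited? We add compound at 6 h, before most Cas9 has been made, so anything that reduces the supply of nuclear Cas9 and guide gives the same signal. For a drug that disturbs nuclear transport of many proteins and selected RNAs, an indirect route is more plausible than binding to the enzyme.

So KPT330 meets our hit criterion and most likely reduces editing in these cells, but we cannot call it a direct Cas9 inhibitor. We would confirm the hit by sequencing indels at an endogenous site, then locate the affected step by measuring Cas9 protein and testing cleavage with purified Cas9 and guide.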